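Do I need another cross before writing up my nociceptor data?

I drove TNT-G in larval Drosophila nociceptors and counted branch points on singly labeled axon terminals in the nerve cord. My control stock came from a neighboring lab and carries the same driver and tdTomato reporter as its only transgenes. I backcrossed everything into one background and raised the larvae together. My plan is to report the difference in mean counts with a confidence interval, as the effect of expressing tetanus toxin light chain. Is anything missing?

For that claim, you can write it up as planned. The deciding detail is that your borrowed stock has no transgenes beyond the driver and tdTomato.

People do need another cross when their only comparison animals express IMPTNT-V. Although that version of the toxin is meant to be inactive, there is some evidence, from a single cell type, that it changes branching a little. A control that drifts toward the toxin phenotype narrows the gap and can mask a subtle result. They then have to add a reporter-only group and compare all three. Your control larvae contain no such construct, so the gap you measure is already the total change from baseline.

Calculate one mean terminal count per larva, subtract the control average from the TNT-G average, and give the interval. Make sure thin branches are equally visible in both sets of images. Keep your present wording about toxin expression, since showing that lost activity is responsible would be a separate experiment using Kir2.1.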